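Less urine after a concentrated milk drink looks like better rehydration. But scoring retention as intake minus urine counts water lost in stool as water kept. Poorly absorbed carbohydrate increases that loss, which can erase the drink's advantage.

Likewise, a greasy drug's disappearance from a liver enzyme preparation looks like metabolism. Yet much can vanish without the cofactor that the enzymes need, and this loss differs between preparations for unknown reasons. The cases share an accounting error, in which several contributions go under one name.

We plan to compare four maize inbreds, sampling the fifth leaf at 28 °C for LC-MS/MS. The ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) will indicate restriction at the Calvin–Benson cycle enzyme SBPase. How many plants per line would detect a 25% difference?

This plan also assigns a total to one process, and replication cannot remove a contribution present in every sample.

| Total | Wanted | Also counted |
|---|---|---|
| Intake minus urine | Retained water | Stool water |
| Drug lost | Metabolism | Other losses |
| SBP peak | Cycling SBP | Probably inactive SBP or a mimic |

Most maize SBP stays unlabelled in ¹³CO₂, implying a ratio inflated roughly sixfold, which standards cannot expose. Extra plants might merely establish a difference unrelated to photosynthesis.

Find out how much SBP labels before fixing the sample size. Give each inbred ¹³CO₂ at ambient concentration, sampling from ten seconds to sixty minutes. Estimate each metabolite's active fraction, f, as one minus its unlabelled fraction at the plateau, assuming that the active pool turns over completely. Borrow no correction factor. Then calculate plant numbers from the scatter in (SBP × f_SBP)/(S7P × f_S7P).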